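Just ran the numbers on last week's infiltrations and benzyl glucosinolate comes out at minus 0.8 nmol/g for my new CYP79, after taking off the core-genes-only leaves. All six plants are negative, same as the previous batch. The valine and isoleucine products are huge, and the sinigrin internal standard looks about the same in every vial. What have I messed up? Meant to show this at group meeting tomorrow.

Probably nothing at the bench. Just drop the subtraction, because the core-only background isn't a fixed blank. A negative difference means that leaves with your CYP79 contain less benzyl glucosinolate than the core-only leaves. With six plants agreeing, a matching earlier batch and steady sinigrin, that looks like a real decrease.

The core pathway can make background benzyl glucosinolate from precursors already in benthamiana, and this can shrink or vanish with a highly active CYP79. Your enzyme may flood the shared downstream enzymes or sulfur supply with valine- and isoleucine-derived intermediates, though the cause is uncertain. Your data support a valine and isoleucine enzyme, but any remaining benzyl could come from the host or from weak phenylalanine activity.

Today, check whether the control mix had a filler strain, since otherwise adding the CYP79 might have diluted the core strains. Also see whether benzyl elutes near either huge peak, because sinigrin wouldn't reveal ion suppression there. If it does, a diluted rerun or benzyl spike will settle it.

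For tomorrow, plot the unsubtracted values for both groups with individual plants and the detection limit visible, and give benzyl its own axis. You can say, "This CYP79 gives large amounts of valine- and isoleucine-derived glucosinolates, while benzyl falls 0.8 nmol/g below the core-only control, possibly through competition for the core pathway."

If some benzyl remains, include CYP79D2, which uses valine and isoleucine, as a control next time. If it is similarly active and abolishes benzyl while yours doesn't, test yours in microsomes with phenylalanine alone.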